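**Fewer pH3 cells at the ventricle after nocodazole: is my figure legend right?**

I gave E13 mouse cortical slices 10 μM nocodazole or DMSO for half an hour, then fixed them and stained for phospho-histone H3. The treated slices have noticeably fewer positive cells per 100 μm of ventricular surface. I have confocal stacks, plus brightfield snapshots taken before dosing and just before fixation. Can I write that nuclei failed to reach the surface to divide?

**Best answer**

Not yet, because your denominator may have grown. Without microtubules, progenitors get shorter and wider, so the wall thins and its apical surface lengthens. Expect roughly 1.2–1.3-fold, enough to take about 20% off your density with every mitosis still present.

Get out those snapshots and trace the curved apical edge between the same two landmarks at both times. Then calculate:

s = (after/before length in nocodazole) ÷ (after/before length in DMSO)

Multiply each treated slice's density by s, and compare that with DMSO. Show the raw value, s and the corrected value, with the error in s included in your comparison.

Labs differ on this effect, so use your own measurement and see whether your walls really thinned. If possible, view ZO-1 en face too. Endfeet that spread equally in both directions call for s² in sections of fixed thickness, which could flip your result.

Any deficit left over is compatible with impaired migration. Nocodazole can also delay mitotic exit, though, so counting failed arrivals takes live tracking.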